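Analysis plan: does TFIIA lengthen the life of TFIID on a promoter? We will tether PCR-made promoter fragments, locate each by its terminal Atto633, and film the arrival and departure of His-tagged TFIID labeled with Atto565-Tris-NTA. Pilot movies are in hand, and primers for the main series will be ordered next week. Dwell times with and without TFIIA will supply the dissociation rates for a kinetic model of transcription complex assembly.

Before fitting rates, we must exclude binding to the dye. Atto633 reportedly attracts Atto565-Tris-NTA, which would add false dwells at DNA positions that background subtraction misses. Bleaching leaves dye remnants attached, so the labeled primer will carry a unique NdeI site about six bases from its 5′ end. We will map the DNA, digest in the chamber, wash, exclude spots still fluorescent, and then add protein, scoring at the saved, drift-corrected positions. Because the evidence is only qualitative, we will compare cut and uncut mutant promoters with labeled protein and free label, dropping digestion if they agree.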